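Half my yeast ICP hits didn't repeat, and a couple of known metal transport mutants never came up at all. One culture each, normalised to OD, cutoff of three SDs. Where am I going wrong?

The main problem is probably the single culture. One odd culture or digest can pass three SDs, while the same noise hides modest real changes. Half your hits repeating is respectable for an unreplicated screen, so treat it as a first pass, and reanalyse before growing anything.

OD normalisation is my next suspect, because mutants that differ in size, clumping or growth stage give different biomass per OD. If most elements move together in a hit, suspect the denominator. Try scaling each sample by its median fold change across well measured elements, such as P, S, Mg and K, which is safer than trusting any one of them.

Then plot each element by plate, well position and run order. Failed hits that cluster suggest batch effects or drift, so centre on plate medians and check the internal standard. Isolated Fe or Zn spikes suggest contamination. Strong mutants also inflate an ordinary SD and hide weaker ones, so score log values using the median and scaled median absolute deviation.

Look at where your known mutants ranked. If they moved the right way but missed the cutoff, you lack power. If they sit at wild type, the medium may be masking them, since backup transporters often cover for high affinity systems when metal is plentiful. Verify those strains by PCR and retest under the published conditions, or with the relevant metal limited for uptake mutants and raised for storage mutants.

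If they are iron or copper uptake mutants, such as fet3, ftr1 or ctr1, look for high molybdenum as well as low Fe or Cu. In synthetic medium after glucose runs out, poor iron uptake can raise Mo while both metals look normal. This may not hold in other media or at mid log, so check it in those controls first. Mitochondrial defects can raise Mo too.

For the next run, shortlist at about two robust SDs and regrow four independent colonies each, split over two days in randomised positions. Include at least six wild type cultures, a known mutant and digest blanks per batch. Harvest at matched mid log density, wash twice with cold 1 mM EDTA and once with ultrapure water, and call hits at a 5% false discovery rate with a worthwhile change, say 20%. Inject a pooled digest every ten samples too. If that stays tight while wild types scatter, work on culturing and preparation.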